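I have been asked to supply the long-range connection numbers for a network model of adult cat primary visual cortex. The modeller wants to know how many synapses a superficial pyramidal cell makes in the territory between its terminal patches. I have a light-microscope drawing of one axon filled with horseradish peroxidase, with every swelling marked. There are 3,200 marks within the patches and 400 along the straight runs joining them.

I cannot hand over 400 as a synapse count. On straight linking runs, only about half the swellings form synapses. The others contain mitochondria but no vesicles, yet still look like boutons. Within patches, nearly every swelling is synaptic, so I need separate conversions: swellings × 0.55 for links, and swellings × 1 for patches.

The model therefore gets about 220 synapses between patches and 3,200 within them. The raw count would inflate the between-patch input roughly 1.8-fold. I will flag 0.55 as thinly supported and worth checking by serial electron microscopy.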